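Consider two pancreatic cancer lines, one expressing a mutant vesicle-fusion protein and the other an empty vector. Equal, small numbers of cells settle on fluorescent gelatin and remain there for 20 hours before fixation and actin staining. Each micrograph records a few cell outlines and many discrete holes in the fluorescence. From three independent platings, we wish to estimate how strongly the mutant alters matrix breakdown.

Count holes under cells and holes elsewhere separately, dividing the latter by cell-free area. The reason lies in how holes form.

Invadopodia act at the cell's underside, so D degrading cells with local activity L make U = L × D holes. Released protease, which may travel on vesicles, can act across the uncovered area A, making O = S × A holes at density S. A filled actin mask supplies this partition, giving L = U/D and S = O/A. Also report D as a percentage of all cells.

Suppose the mutant multiplies U by a and O by b. The total changes by (aU + bO)/(U + O), a weighted average that necessarily understates the larger factor. Under-cell scoring omits b entirely, even when b is much greater.

Three other things contribute to S. Coating defects are estimated from an unseeded coverslip. Cell number and time must be matched. Footprints increase with travel, so track both lines on identical gelatin. If the line with higher S is no faster, travel is an unlikely cause. Secretion then still requires direct evidence, such as protease in pelleted vesicles and fewer distant holes after its depletion.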